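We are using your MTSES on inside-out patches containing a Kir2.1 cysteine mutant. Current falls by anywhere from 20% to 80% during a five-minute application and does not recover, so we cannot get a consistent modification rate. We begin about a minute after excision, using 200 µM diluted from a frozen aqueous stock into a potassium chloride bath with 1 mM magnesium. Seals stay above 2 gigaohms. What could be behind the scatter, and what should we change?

The likeliest cause is channel rundown overlapping with modification. Kir2.1 needs PIP2, which is lost after excision at a rate that varies between patches, and bath magnesium promotes that loss. Run several patches with identical timing but no MTSES. A similar decline would confirm rundown.

Switch to a magnesium-free bath with 1 to 2 mM EDTA. If current still drifts, use FVPP solution, typically 5 mM fluoride, 0.1 mM orthovanadate and 10 mM pyrophosphate, to inhibit lipid phosphatases. The fallback is 10 to 30 µM diC8-PIP2 throughout. Wait for one to two minutes of stable baseline before applying reagent.

If untreated patches hold steady, suspect the stock, because MTSES hydrolyzes in water and thawing history can change its strength. Compare it with stock made that day from dry powder, kept on ice and diluted immediately before each application. Let the vial reach room temperature before opening to keep moisture out.

Also test the parent channel without your introduced cysteine, since native Kir2.1 cysteines can react with intracellular MTS reagents. If it responds, you will need a background with those removed. Recovery with DTT supports modification, although buried sites may not reverse.

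For the rate, adjust the concentration so the decay reaches a plateau within about a minute, leaving little time for rundown. Fit an exponential and divide the reciprocal time constant by the concentration. Doubling the MTSES should halve the time constant.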